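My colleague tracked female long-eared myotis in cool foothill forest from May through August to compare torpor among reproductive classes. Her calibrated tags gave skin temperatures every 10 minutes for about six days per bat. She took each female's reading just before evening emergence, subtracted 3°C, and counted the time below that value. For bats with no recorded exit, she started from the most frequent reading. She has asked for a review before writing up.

Both reference temperatures need another look. A bat can fly off without ever registering warm skin, and several cold days can put her most frequent reading inside torpor. Either way, the cutoff drops and torpor goes uncounted. The loss is likeliest in early-spring and post-lactating females, so it distorts the very comparison being made.

Unless the traces show dependable warm plateaus before departure, recalculate each cutoff as the 80th percentile of all that female's valid readings minus 3°C. Score bouts of two or more successive readings beneath it, and sum their minutes by day.

Then overlay the percentile and cutoff on every trace. The percentile reaches warm readings only when they make up more than about a fifth of the record. Treat cutoffs in the twenties, or prolonged cold scored as normal, as failures. Keep those females, label their durations as lower bounds, and repeat the comparison without them.

These settings are practical choices without physiological validation, so vary both and check whether daily minimum temperatures show the same class pattern.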